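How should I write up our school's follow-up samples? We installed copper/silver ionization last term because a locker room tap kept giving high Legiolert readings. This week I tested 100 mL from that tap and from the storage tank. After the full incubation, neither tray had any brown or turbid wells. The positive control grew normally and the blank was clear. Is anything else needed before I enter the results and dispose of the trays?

You can enter them now. Extra work is needed when wells turn positive, because other bacteria can mimic *Legionella pneumophila* at one tap even while the tank gives true positives. In that case, you would check random positive wells from each tray by species-specific PCR before reporting. Your trays have no positive wells, so there is no signal to misattribute. Record both samples as not detected, with a most probable number below 1 per 100 mL for those locations on that date, and discard the trays as biohazard waste.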